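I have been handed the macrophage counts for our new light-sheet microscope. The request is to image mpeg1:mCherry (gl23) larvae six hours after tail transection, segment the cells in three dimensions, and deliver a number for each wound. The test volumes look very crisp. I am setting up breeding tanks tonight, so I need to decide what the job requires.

Crisp images won't tell me which red cells are neutrophils, and gl23 labels some of those too. I need to breed against mpx:GFP (i114) and acquire both channels. Checking single planes, I'll call a cell a neutrophil whenever green fills it, even if it is also red. The remaining red cells, including any with green inclusions, are my macrophages. I expect double-positives to be around a seventh of labeled cells, so counting everything red would overshoot considerably. That expectation has thin support, so I'll measure the share in our fish.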